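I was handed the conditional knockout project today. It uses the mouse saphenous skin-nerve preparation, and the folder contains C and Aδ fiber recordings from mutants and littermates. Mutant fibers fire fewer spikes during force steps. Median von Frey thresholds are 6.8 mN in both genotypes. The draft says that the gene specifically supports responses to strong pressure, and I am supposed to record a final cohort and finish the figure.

My first thought is that 6.8 is simply the label on a filament. The one below it is 4 mN, so a fiber moving from 4.3 to 6.6 mN would get the same score despite needing about half again as much force. Applying filaments by hand blurs things further. The draft compares a coarse threshold test with a much finer firing test, and that alone could make the effect look selective.

What I need most is a threshold that can take any value. I will classify each fiber, find its most sensitive spot and set the feedback-controlled probe there. Then I will ramp smoothly from 0 to 100 mN in 10 seconds. These fibers may fire very early, so I will use pilots to lower the range and speed as needed. After that, both genotypes get one rate and one tip.

Threshold will be the transducer reading at the first evoked spike. I can check it by subtracting conduction delay from latency and multiplying by ramp rate. Fibers that stay quiet go down as above the ceiling, since dropping them would hide the least sensitive ones.

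For firing, I will run separate 10-second steps from 2 to 150 mN.

Before recording, I will write down how large a shift matters. Each fiber class gets a mutant-to-control threshold ratio with a confidence interval, and I will write "preserved" only if that interval rules such a shift out.

Two checks follow. If threshold rose, fewer mutant fibers should respond to the weakest steps. If that rise explains the missing spikes, the curves should come together once I subtract each fiber's threshold from the applied force. A leftover slope difference would suggest reduced gain.

I cannot merge the old thresholds with the new, because contact area and loading rate differ. I also have only indirect grounds for expecting ramps to detect more, so I will take both readings on each new fiber. Meanwhile, "specifically" comes out of the draft.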